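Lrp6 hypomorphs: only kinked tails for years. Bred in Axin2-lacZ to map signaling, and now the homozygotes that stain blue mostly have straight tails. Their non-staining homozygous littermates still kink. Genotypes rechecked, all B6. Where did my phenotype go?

You've most likely rescued it genetically. The standard Axin2-lacZ is a knock-in that disrupts Axin2, so your blue mice have lost one copy of a Wnt feedback inhibitor. That does little in a normal mouse but could raise signaling enough to offset weak Lrp6, which explains why their non-staining littermates still kink.

- Confirm that yours is the knock-in, then score tails blind by both PCR genotypes, using skeletal preps to catch subtle defects.
- Test an independent Axin2 null for rescue, which would exclude the less likely explanation of a linked modifier.
- For mapping, do Axin2 in situs on noncarrier tail buds around E9.5 to E10.5, or use a reporter that leaves Axin2 intact, such as TCF/Lef:H2B-GFP. Before trusting a new reporter, check that homozygous littermates kink equally with and without it.

Keep a lacZ-free colony, and pursue the rescue as a result in its own right.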